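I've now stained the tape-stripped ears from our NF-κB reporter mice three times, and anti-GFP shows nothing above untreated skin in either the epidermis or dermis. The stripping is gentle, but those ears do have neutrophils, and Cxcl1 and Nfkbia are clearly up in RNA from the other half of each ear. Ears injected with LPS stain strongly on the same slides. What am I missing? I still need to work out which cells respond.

You're probably asking more of the reporter than it can detect. Gentle stripping may give a brief NF-κB pulse that induces sensitive endogenous genes such as Nfkbia but makes too little GFP to see. LPS validates the staining only for a strong stimulus, so blank sections rule out no cell type, and I'd skip a fourth attempt.

Instead, split fresh ears into epidermis and dermis, and sort keratinocytes, fibroblasts and leukocytes, keeping neutrophils separate. Run qPCR for Cxcl1 and Nfkbia, and look for a rise over the same population from untreated ears, regardless of GFP. Process both groups identically, since digestion can induce these genes.

Meanwhile, run RNAscope for Cxcl1 and Nfkbia on your remaining sections, since you know both are up at that time. Combine them with Krt14 for basal keratinocytes, then Pdgfra for fibroblasts and Ptprc for leukocytes on adjacent sections. Keratinocytes are my first bet, with fibroblasts next. Include untreated and LPS ears plus the control probes, and count dots per cell, because Nfkbia has baseline expression. Ear sections lift easily, so test the pretreatment on spare tissue using charged slides.

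Timing is the other good possibility, and GFP qPCR on your existing RNA is the quickest check. Use DNase and a no-RT control, since transgene DNA will amplify. Flat GFP mRNA supports an insensitive reporter, while a rise suggests the protein is scarce or hasn't accumulated yet, so try tyramide amplification or a harvest several hours later.

To tie the response specifically to NF-κB, stain for nuclear p65 about 30 to 60 minutes after stripping.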